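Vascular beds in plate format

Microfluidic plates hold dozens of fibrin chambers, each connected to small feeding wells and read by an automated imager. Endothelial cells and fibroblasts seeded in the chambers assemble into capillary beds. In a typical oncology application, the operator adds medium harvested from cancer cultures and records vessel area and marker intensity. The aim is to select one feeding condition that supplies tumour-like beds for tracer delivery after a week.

Rank conditions first by the proportion of chambers that pass 70 kDa dextran on day seven, and only then by abnormal morphology. Ranking by marker intensity favours conditioned fractions of one-half or more, which drive continued remodelling and make perfusion erratic.

About one-third is the appropriate starting fraction. Introduce it at 48 hours, having removed supplemental VEGF and FGF from treated and control chambers at 24 hours, since this dose was established with early withdrawal. Maintain other supplements at normal final strength. Small feeding wells may require daily replacement, together with daily flow reversal.

The limit derives from qualitative observations with one cancer line and needs confirming in each device. Devote the first plate to zero, one-sixth, one-quarter and one-third conditioned medium, with matched cell-free controls. Duplicate this layout with VEGF and FGF retained, because continuous supplementation supports perfusable unconditioned beds in some laboratories.

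Adopt a combination that produces enlarged, tortuous vessels while reliably conducting tracer. Reject any that causes gel detachment, however intense its staining.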